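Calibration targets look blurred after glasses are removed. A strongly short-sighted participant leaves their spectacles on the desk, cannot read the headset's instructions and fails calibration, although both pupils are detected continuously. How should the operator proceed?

Have the participant put their spectacles back on, refit the headset over them and recalibrate. The tracker is finding both pupils, so the likely problem is that they cannot see the targets well enough to fixate accurately. Although the screens are close to the eyes, most headsets focus the image at roughly one to two metres, well beyond a strongly short-sighted person's clear range.

Clean the spectacles first, then increase the lens distance or fit the glasses spacer so the lenses cannot scratch each other. On a Vive Pro Eye, fold the bottom rubber flaps down during fitting, since frames can push them over the tracker's illuminators. Put the headset on from the front, set the interpupillary distance and adjust the height until text is sharp. Before calibrating, ask them to read a line of instructions aloud with each eye in turn, which is a better check than asking whether it looks clear.

If that does not solve it, the next step depends on what you see:

- If the frames do not fit, use their own contact lenses or a smaller pair of spectacles. Prescription inserts also work, provided they match the prescription and are compatible with the eye tracker.
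- If text is sharp but the pupils now drop out, recheck any flaps. Otherwise, the spectacles are probably causing reflections or blocking the cameras. Seat them higher on the nose and adjust the headset tilt slightly. Soft contact lenses are the best fallback for someone who already wears them.
- If text is still blurred, check centring and misting, and ask whether the spectacles are varifocals. Single vision distance glasses work better.

Once calibration passes, validate on five to nine known targets against the study's usual limit, and record the correction worn. Recalibrate if the spectacles or headset move.

After about three failed attempts, rebook with suitable correction. Enlarging the targets or reading the instructions aloud would still leave the experiment itself blurred, making the data unreliable. For future bookings, ask people to bring their distance glasses and any contact lenses they use.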